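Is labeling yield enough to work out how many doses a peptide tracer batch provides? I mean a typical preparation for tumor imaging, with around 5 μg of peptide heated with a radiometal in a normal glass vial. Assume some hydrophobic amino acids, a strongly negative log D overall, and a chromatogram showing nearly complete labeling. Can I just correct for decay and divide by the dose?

No, you must also multiply by recovery. Hydrophobic regions can bind even a water-loving tracer to glass, where chromatography never sees it. At that scale, assume less than a fifth comes out until you know otherwise.

Silanized glass and modest carrier, say 15 μg of total peptide, should reduce the loss. Supporting data are sparse, so assay the emptied vial and calculate recovery as withdrawn over starting activity, corrected for decay. Carrier is not necessarily a sacrifice either. Intermediate molar activity can give the best tumor uptake, which you can check by biodistribution.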